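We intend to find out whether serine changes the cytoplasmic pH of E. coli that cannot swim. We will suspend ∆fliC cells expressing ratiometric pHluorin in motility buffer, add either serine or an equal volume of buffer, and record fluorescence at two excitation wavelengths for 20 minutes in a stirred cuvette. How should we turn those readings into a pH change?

Begin with the source of the light. At each excitation wavelength, the background-subtracted signal is F = k × N × f(pH), where k is an instrument factor, N is the number of cells in the beam, and f is the brightness per cell. Dividing one signal by the other gives

R = F₁/F₂ = [k₁ × f₁(pH)]/[k₂ × f₂(pH)].

N cancels, provided that there are cells in the beam. That condition fails beside an agarose plug in a shallow chemotaxis chamber, where ∆fliC cells are absent about 20 minutes after loading. A ratio from that empty zone carries no information about their pH, and their density there cannot serve as a baseline.

Here the cuvette is stirred. Mixing carries cells through the beam whether or not they swim, and there is no plug edge, so the cancellation holds.

Subtract the background at each wavelength, calculate R, and convert it to pH with a calibration curve from the same instrument. Use the ∆fliC cells as planned, and report ∆pH = pH with serine − pH with buffer at each time point.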